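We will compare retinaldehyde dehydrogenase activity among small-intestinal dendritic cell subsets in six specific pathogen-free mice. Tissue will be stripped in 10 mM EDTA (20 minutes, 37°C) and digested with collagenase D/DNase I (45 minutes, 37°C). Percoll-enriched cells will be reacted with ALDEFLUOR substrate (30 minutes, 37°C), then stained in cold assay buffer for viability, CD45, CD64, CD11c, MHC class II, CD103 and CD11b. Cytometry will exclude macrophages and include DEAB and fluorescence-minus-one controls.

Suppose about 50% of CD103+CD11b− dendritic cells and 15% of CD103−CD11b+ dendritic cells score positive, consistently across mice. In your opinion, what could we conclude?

Let's start with what makes a cell bright. An aldehyde dehydrogenase oxidises the fluorescent substrate to a charged product that stays inside. Signal therefore reflects production and retention, and without enzyme activity we would see each subset overlap its own DEAB control. Autofluorescence and unreacted dye appear in both tubes, so they cannot explain a DEAB-sensitive shift. Unequal efflux could hide activity, but the cold assay buffer, which contains efflux inhibitors, makes it an unlikely source of a threefold difference.

What else could give the signal? The substrate is not retinal, and other aldehyde dehydrogenases can oxidise it, including those in epithelium. However, stripping, enrichment and ordinary live CD45-positive singlet gating should leave far too few epithelial contaminants to explain 35 percentage points. Within intestinal dendritic cells, RALDH2 is the established main contributor, so isoform overlap limits our wording without overturning the reading.

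Could running the reaction first change the markers we gate on? We would need substantial, selective movement of cells between gates that differ in both CD103 and CD11b. Another 30 minutes at 37°C, after 65 minutes of warm isolation, might nudge CD11b or MHC class II intensity, but is very unlikely to reverse both subset markers. Staining afterwards in the cold also preserves the trapped product, so we can keep this order.

With gates set against each subset's DEAB control, we can conclude that detectable aldehyde dehydrogenase activity is about three times as frequent among CD103+CD11b− as among CD103−CD11b+ dendritic cells recovered from these mice. This most likely reflects RALDH activity and supports a larger fraction being able to make retinoic acid, although we have not measured retinoic acid output or shown threefold higher activity per cell.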